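The Speilberg scale is meant to tell fish researchers how much damage an injected vaccine does. It chiefly grades adhesions between abdominal organs, and considers pigmentation only when damage is severe. Trout that develop pigment or fluid without adhesions therefore score well, and the vaccine looks gentler than it is.

Microbiologists have a shortcut for counting copies of a bacterial gene, which is to place a fluorescent marker beside it and measure the glow. Bacteria can duplicate the useful gene and leave the marker behind, however, so some amplifications go uncounted.

Both methods rely on a companion event that need not happen, and so both err toward finding nothing.

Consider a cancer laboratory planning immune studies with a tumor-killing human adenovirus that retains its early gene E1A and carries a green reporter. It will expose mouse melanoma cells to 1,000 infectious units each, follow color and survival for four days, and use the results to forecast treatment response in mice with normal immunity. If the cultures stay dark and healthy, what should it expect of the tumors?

Color and death are companions too. Like adhesions in the trout or the copied marker, they can be absent when the underlying event, here viral entry, has occurred. Forecasting failure could throw away a good model.

The tumors might respond strongly. Infection in mouse cells can halt with no glow, no hexon coat protein and no killing, while the cells make E1A, display more of the immune molecules MHC I and CD80, and remain treatable in animals. Nobody knows how common this is.

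The laboratory should blot for E1A at 24 and 48 hours, alongside susceptible human cells and a sample washed at once to reveal leftover inoculum. If new E1A appears, it should keep the line and test the response in mice.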